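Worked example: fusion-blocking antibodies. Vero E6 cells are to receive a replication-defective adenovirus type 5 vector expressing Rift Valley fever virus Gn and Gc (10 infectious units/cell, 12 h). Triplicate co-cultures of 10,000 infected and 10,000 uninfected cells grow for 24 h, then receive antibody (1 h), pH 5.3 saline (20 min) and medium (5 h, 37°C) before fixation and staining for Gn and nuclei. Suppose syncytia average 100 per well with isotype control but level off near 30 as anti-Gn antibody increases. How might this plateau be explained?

We have about 30 syncytia to account for, so let's follow what touches the cells. First comes the adenovirus. Could it fuse them independently of Gn and Gc? Its capsid does disrupt endosomal membranes during entry, but type 5 is non-enveloped and has no cell fusion protein. The dose is modest, the vector cannot replicate in these cells, and entry occurred some 36 hours before the acid pulse. It is very unlikely to supply 30% of the signal.

Next come the co-culture, saline and fixation. Gc needs acid to trigger, so we expect little fusion in ordinary medium before the antibody arrives. Twenty minutes at pH 5.3 may stress Vero cells but should not itself fuse them, and neither should fixation. Occasional naturally multinucleated cells give us a baseline, which should be small if we require several nuclei in a shared Gn-positive cytoplasm.

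Now we look at the antibody. It binds Gn, whereas Gc drives fusion, so it acts indirectly, probably by hindering the rearrangement that uncovers Gc. The acid step can also weaken binding, and replacing the medium removes free antibody. Even with saturation beforehand, some complexes can therefore fire. A broad cell contact carries many of them, and a few successful pores have five hours to expand into a countable syncytium. This can readily leave a substantial residue that more antibody will not remove.

We would read the plateau as incomplete inhibition of real Gn/Gc-mediated fusion at saturating antibody, with about a 70% reduction in syncytium number. That does not mean 30% of the glycoproteins are resistant, because counts are not proportional to active molecules. We would expect the remaining syncytia to be Gn-positive and probably smaller. Neutral-pH and irrelevant-vector wells would establish the baseline, while keeping antibody in the acid pulse would test whether its loss contributes.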